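A quick glance suggests that formaldehyde-fixed nuclei are simply poor material for mapping accessible gene promoters. Yet some of their weakness comes from a reaction temperature borrowed from unfixed nuclei. Extra heat improves the fixed samples and worsens the unfixed ones, possibly because crosslinks offer protection.

Neuroscientists meet something similar when seeking a doughnut-shaped pattern in the activity of navigation cells. Choosing the busiest moments favours real recordings, whereas choosing at random favours simple simulations, probably because their busiest moments are noise. In both fields, a uniform procedure quietly takes sides.

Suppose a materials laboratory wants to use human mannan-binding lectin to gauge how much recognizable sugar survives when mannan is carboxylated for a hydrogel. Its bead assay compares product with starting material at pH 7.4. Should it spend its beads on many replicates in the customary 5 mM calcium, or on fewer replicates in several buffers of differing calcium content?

Here too, unlike materials face one inherited setting, and replication cannot reveal whom it handicaps. The carboxylated mannan corresponds to the fixed nuclei, and calcium to the temperature or selection rule. A single buffer would make the chemistry look more destructive than it is.

Choose several buffers. Although 5 mM calcium far exceeds the carboxylates, 30 mM and above recovers part of the derivative's signal, for reasons still uncertain. Native mannan is unaffected, so expect a narrower gap and no reversal. Run dilutions of both at 5, 30 and 100 mM, and compare them where the gap stops shrinking, remembering that even this measures overall recognition and does not count intact sugars.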